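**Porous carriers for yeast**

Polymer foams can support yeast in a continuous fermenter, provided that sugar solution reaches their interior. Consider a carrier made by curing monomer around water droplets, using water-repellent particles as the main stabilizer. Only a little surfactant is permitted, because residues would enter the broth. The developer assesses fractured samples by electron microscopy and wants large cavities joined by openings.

Most people would first combine both stabilizers in the monomer, but this can prevent stable emulsification. Withholding the surfactant until all the water is in can instead leave isolated cavities. The better sequence is to shake two thirds of the water into the particle suspension, add surfactant diluted in monomer, and then shake in the rest, which probably supplies new surface for it to occupy. Shaking is preferred because centrifugal mixing can fail with particles. Success varies between laboratories, so compare micrographs from all three sequences at a fixed dose.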